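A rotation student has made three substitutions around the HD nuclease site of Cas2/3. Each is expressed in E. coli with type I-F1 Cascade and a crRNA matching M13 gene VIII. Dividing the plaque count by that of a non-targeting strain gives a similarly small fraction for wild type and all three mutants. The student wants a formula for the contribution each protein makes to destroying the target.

Start with how a count arises. Let b be the fraction of targets that establish themselves despite Cascade binding, and let d be the further factor by which Cas2/3 changes that fraction. The observed survival is S = b × d, with d = 1 for a protein that contributes nothing.

For M13, b alone can bring S to the assay's floor. Active and dead proteins then give the same count. A non-targeting crRNA sets both factors to one, so it cannot isolate d.

We need a challenge that leaves room to see d, together with a separate measurement of b. Transformation with a multicopy plasmid carrying the matched protospacer and PAM allows both. Under induction and selection for all plasmids, measure:

I = non-target colonies per µg ÷ target colonies per µg = 1/(b × d).

A Cascade-only strain gives I₀ = 1/b, which is appreciably above one. Hence the contribution of Cas2/3 is:

I/I₀ = 1/d.

Estimate this from at least three independent experiments, checking that wild type lies well above one relative to scatter. A mutant near one has no detectable contribution. The ratio is not a cleavage rate, so confirm degradation with purified proteins.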